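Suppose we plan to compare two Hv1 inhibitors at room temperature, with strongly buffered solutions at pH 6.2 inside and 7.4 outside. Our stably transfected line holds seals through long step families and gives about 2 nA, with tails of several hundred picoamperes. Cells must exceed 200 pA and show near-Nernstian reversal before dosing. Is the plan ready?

The plan screens candidates against fixed limits before studying them. Such screening misleads when some true cases cannot reach the limits, since the survivors then misrepresent the whole. Monocytic suppressor cells from mouse tumors are an example. Their proton currents are often under 100 pA, leak distorts their tiny tails, and they seem to tolerate long steps poorly, so these criteria would probably discard many valid recordings.

That failure requires small currents or fragile cells. This line gives ten times the minimum, its tails dwarf the leak through a good seal, and it withstands the steps. A recording that fails here gives real reason to doubt its quality.

Steps and tails are the preferred method under these conditions, because they reveal gating kinetics and test proton selectivity directly. Keep both criteria, record the step families, and compare the inhibitors as planned.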